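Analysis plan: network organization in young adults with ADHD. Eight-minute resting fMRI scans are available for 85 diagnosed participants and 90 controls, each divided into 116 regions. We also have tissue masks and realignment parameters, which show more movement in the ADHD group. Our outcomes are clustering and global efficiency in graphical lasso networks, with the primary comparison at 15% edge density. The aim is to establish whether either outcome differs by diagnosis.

The central decision is to regress out the global signal before estimating networks. Graphical lasso alone remains sensitive to motion at about 5–25% density, which covers our primary comparison, and becomes largely insensitive only above that. Entering the signal as a 117th node would seem to control for it, but leaves motion relationships unchanged, whether it averages voxels or regions. Prior regression reduces them.

1. We will remove drift, white matter and cerebrospinal fluid signals, and 24 motion terms: six realignment parameters, their preceding values, and the squares of both. We expect motion dependence to survive this, even with high-motion frames censored.

2. We will fit x = a + b·g + e by ordinary least squares, where x is a regional series and g is the global signal, and pass the residuals e to graphical lasso. This can precede or follow temporal filtering. A parallel version will omit this step, since it can distort group differences.

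3. We will tune each participant's penalty to matched densities spanning 2–50% and compute both outcomes. Equal density makes graphs comparable but does not itself remove motion effects.

4. At every density, we will correlate each outcome with mean framewise displacement in both versions. We will resample participants with replacement, recompute both correlations on each resample, and form a confidence interval for their difference. This check matters because the evidence for graphical lasso is narrow and may not extend to heavier movement or different input scaling.

5. We will fit outcome ~ diagnosis + mean displacement + mean connectivity, defining the last as the participant's average pairwise correlation. Adjusting finished metrics controls motion better than adjusting edges, and doing both offers no clear gain.

We will report both versions. Because movement tracks ADHD, adjustment may remove real diagnostic differences, and remaining motion associations may be partly neural.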